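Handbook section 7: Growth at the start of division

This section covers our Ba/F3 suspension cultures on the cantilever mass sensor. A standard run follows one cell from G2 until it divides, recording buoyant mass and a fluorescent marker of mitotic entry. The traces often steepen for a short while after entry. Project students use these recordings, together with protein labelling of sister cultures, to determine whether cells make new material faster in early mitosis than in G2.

The steeper slope alone cannot answer this. Animal cells swell by roughly 10–20% in mitosis, and solutes entering with the water can count as mass. Swelling can produce the excess even when protein labelling rises too, so steps 1 and 5 are essential.

1. Weigh cells every minute in vehicle or 10 µM EIPA, added one to four hours before mitosis and maintained throughout. Inhibiting sodium–proton exchange should suppress swelling.
2. Adjust the dose until volume or density shows suppressed swelling with normal G2 growth, since a generally sick cell is uninformative. Validate entry timing independently if your marker depends on swelling.
3. Fit the last 30 minutes of G2 and the first 15 of mitosis, dividing each slope by its window's mean mass. Use sliding fits of 4–10 minutes to keep the slowdown approaching metaphase outside the window.
4. Calculate R = mitotic rate / G2 rate for each cell. Mean vehicle R minus mean EIPA R estimates the swelling-associated contribution. The inhibited rate is the better proxy for net biosynthesis.
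5. Give both conditions ten-minute O-propargyl-puromycin pulses to test whether EIPA alters translation. Identify prophase cells as positive for both phospho-histone H3 and cyclin A, and normalise to G2 cells in the same sample. Do not enrich by mitotic arrest, which suppresses growth.
6. Read the results together. If the excess disappears with translation unchanged, report it as swelling-associated and give translation separately. If translation also falls, the contributions cannot be separated. If the excess survives verified inhibition, increased biosynthesis is more plausible. Near-zero accumulation around anaphase should persist, because swelling does not cause it.

Evidence for this control is thin, and ion uptake is only a proposed explanation. EIPA also affects intracellular pH and macropinocytosis, and secretion remains uncorrected. Some stocks show no rise, so test yours and never subtract a fixed percentage.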